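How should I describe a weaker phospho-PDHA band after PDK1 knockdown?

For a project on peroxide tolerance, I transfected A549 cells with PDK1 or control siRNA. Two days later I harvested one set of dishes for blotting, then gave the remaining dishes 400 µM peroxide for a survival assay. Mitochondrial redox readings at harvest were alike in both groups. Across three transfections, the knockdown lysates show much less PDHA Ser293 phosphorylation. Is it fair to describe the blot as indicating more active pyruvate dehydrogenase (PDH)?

The dishes you blotted never received peroxide, and their redox readings matched. That makes the standard interpretation appropriate: you removed an inhibitory kinase, its target lost phosphate, and PDH is probably more active.

I would answer differently for lysates collected after the challenge. Peroxide can reversibly oxidize three cysteines in DLAT, the complex's E2 component, and activity then most likely declines even though the phospho-PDHA band fades. Oxygen consumption offers little reassurance in that setting, because glutamine can drive it upward. Your samples had no such exposure, so just finish the routine workup.

First, verify that PDK1 protein is depleted in each transfection. A second, independent siRNA is the usual guard against off-target effects.

Second, make sure that you lysed with phosphatase inhibitors, loaded equal protein and imaged without saturation.

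Third, calculate background-corrected phospho-Ser293 over total PDHA for every lysate. Look at total PDHA against a loading control too, since having less enzyme would also weaken the band.

Fourth, express each knockdown value relative to its matched control. Show all three points, and use the transfection as your unit of replication when estimating uncertainty.

Finally, tie the claim to the time of sampling: "In unchallenged cells, PDK1 depletion lowered inhibitory PDHA phosphorylation, indicating a shift toward the active form of PDH." You would need an enzyme assay to put a number on the gain in activity, but that sentence needs no cysteine experiments.

Should you later want to describe PDH during the peroxide challenge, bear in mind that the oxidation effect has not appeared uniformly across labs. Check it in your A549 cells by measuring activity per unit protein in mitochondria prepared with phosphatase inhibitors and no reducing agent. For the blot you have now, go ahead.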